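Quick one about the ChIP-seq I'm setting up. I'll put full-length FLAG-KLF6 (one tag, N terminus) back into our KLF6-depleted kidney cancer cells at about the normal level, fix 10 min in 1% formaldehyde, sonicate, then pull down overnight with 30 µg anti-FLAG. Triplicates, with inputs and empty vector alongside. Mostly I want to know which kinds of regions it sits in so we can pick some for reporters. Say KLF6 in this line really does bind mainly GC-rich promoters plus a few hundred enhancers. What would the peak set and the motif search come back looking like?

Let's start with what ordinary formaldehyde ChIP was built around: proteins that contact DNA, stay long enough to crosslink and leave an epitope exposed. KLF6 binds directly through three C-terminal zinc fingers, so our N-terminal tag is well away from the binding surface. A single FLAG gives less signal than a triple tag, and could cost us weak sites, but with near-normal expression and little untagged competitor we should recover the main ones.

We also rely on enrichment reflecting the protein itself. Active, GC-rich promoters shear readily and turn up nonspecifically in many pulldowns, and plenty of antibody can add background. To mislead us, that background would have to rival the KLF6 signal and be absent from the empty-vector pulldown. Since that control gets the same antibody and handling, it should reveal most of it, so we call peaks against it as well as input.

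Finally, motif searches assume that the background has a composition like the peaks. Against random genomic DNA, almost any promoter set yields GC boxes. This affects how much the motif proves, so we use GC-matched accessible regions as background and look for concentration at summits.

We should therefore get back much what you supposed: narrow peaks, plausibly thousands, mostly at CpG-island promoters near transcription starts, plus a smaller distal set of up to a few hundred, with some weak enhancers missed. The leading motif should be a KLF/SP-type GC or CACCC box, resembling GGGCGGGG or GGGTGGGG, probably labelled as several family members because their preferences overlap. Promoter companions such as NFY or ETS may also appear. We should search the distal peaks separately so that promoters don't swamp them. For reporters, we can take reproducible, control-negative peaks with a central motif from both classes, and compare each with its motif-mutated version.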